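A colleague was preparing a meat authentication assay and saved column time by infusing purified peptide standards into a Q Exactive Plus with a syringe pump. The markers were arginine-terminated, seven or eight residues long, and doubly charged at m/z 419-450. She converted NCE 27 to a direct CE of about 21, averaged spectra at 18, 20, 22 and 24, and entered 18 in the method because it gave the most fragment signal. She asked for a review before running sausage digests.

The series shows only that 18 was the best value she tried. Infusion changes how a peptide reaches the source, but the same precursor enters the same collision cell. For short, doubly charged arginine peptides on this model, the best direct CE is commonly 10-12, around half the conversion. Her whole range was probably breaking down useful fragments.

She should repeat the infusion beginning at 10, the lowest available value, and move upward two units at a time until intensity clearly declines. With the spray steady, she should plot roughly ten leading fragments, both singly and added together. There may be no rising portion. A highest reading at 10 should be reported as limited by the instrument, because the real optimum could lie beneath it.

Pure standards cannot reveal matrix interference, so she must then run sausage digest through the column, select a clean quantifier and use its best energy, provided the qualifiers remain measurable. Since the expected range comes from few peptides, approval should follow triplicate injections against NCE 27.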